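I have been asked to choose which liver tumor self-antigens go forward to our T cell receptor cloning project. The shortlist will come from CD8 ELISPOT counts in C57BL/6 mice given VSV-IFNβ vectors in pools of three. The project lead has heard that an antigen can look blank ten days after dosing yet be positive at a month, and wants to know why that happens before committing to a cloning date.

I can explain the blank reading. The anti-tumor response can take weeks to build, and at a third of the full dose it can still be below detection on day 10. It can then grow just when antiviral kinetics would have me expect contraction. With Lcn2, the one antigen for which this is known, the vector given alone at full dose is already positive on day 10, so dose matters as well as time.

What I cannot explain is why the response builds so slowly. That is unknown, and I will tell the lead so.

The schedule doesn't depend on a mechanism, though. Any antigen I wrongly reject will never reach cloning, so I need counts from about 30 days after the final injection. I will subtract unstimulated spots from tumor-stimulated spots, scale to a million CD8 cells, and compare with dose-matched irrelevant-vector mice harvested that day. Vectors from negative pools will get another run, individually, at 10^7 pfu.

I will book cloning to follow the day 30 harvest and hold the shortlist open until those retests are read.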